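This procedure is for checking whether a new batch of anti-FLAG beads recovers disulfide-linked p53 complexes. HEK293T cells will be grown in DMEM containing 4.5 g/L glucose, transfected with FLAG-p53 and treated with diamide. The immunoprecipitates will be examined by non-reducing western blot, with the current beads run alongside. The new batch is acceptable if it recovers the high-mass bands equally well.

1. Keep the usual medium. High glucose prevents clear p53 complexes in these cells when the oxidant is an H2O2 bolus, which calls for low-glucose culture. Your oxidant is diamide, which works in high glucose.
2. Harvest treated and untreated cells at about 15 minutes, when the complexes peak.
3. Block thiols before lysis to prevent further oxidation, then divide each lysate between the bead batches.
4. Run the eluates with and without reductant, since disulfide-linked bands disappear on reduction. Accept the new beads if they recover those bands equally well.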